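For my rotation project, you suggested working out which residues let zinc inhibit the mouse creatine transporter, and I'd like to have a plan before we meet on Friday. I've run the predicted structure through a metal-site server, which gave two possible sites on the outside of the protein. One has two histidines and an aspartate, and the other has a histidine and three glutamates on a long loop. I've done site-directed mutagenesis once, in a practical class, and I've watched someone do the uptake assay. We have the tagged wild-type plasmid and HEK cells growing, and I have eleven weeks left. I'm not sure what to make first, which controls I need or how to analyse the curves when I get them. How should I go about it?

Start with the site containing two histidines and an aspartate, since predictions on long loops are less reliable. Make its three single alanine mutants, plus the histidine-to-alanine at the second site. Order primers now, make all four in parallel and sequence the whole coding region.

Spend weeks one to three cloning and learning the assay on wild type, with someone experienced beside you. Use coated 24-well plates, assay 24 to 48 hours after transfection, and keep creatine below its Km, around 10 µM. Run a time course to choose a point where uptake is linear, often five to ten minutes. Then try zero zinc and eight concentrations from 0.3 µM to 1 mM in triplicate, adjusting the range afterwards. Use HEPES-buffered saline without phosphate or albumin, which remove free zinc.

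Include wild type in every experiment, along with empty-vector cells for background. Confirm once that guanidinopropionate blocks uptake and that your highest zinc concentration leaves the cells healthy. Check mutants by surface biotinylation and blotting for the tag, particularly if uptake is low. A mutant that barely transports can't tell you much about zinc.

Use weeks four to seven to collect three independent transfections per construct. Subtract background, normalise each construct to its own zero-zinc uptake, and fit a four-parameter inhibition curve in Prism. Compare log IC50 values with wild type using ANOVA and Dunnett's test, counting transfections as your replicates. You are looking for severalfold weaker inhibition with reasonably preserved transport.

In weeks eight and nine, combine any hits into a double mutant. An alanine that changes nothing puts that predicted contact in doubt, though some sites tolerate losing one ligand. If nothing shifts, check both possibilities by trying the first site's double histidine mutant and the loop glutamates. Keep the last two weeks for repeats and writing. For Friday, bring primer designs, a plate layout and a picture of both sites.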